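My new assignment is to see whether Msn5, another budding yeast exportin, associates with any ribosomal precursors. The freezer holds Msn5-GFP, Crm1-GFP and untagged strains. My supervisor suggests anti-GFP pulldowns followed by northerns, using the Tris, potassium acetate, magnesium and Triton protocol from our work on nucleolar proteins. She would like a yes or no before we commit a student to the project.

What would make me believe a no? Captured bait would not be enough. Crm1 certainly carries pre-ribosomes, yet in that buffer it can come down without 35S, 27S or 20S. Our success with assembly factors therefore tells me little about exportins.

Crm1 keeps those RNAs, with no Ran added, in a different mixture: 25 mM sodium phosphate at pH 7.2, 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM vanadate and 0.2% NP-40. I'll make all of it, with protease and RNase inhibitors, since I can't assume that the detergent alone matters. The EDTA won't prevent recovery, though I couldn't claim intact particles.

Even for Crm1 the support is modest, and Msn5 needs its own comparison. I'll split each strain's extract between the two recipes, bind for two hours at 4°C, wash four times, and save a fifth of the beads for a western. Crm1 should enrich its pre-40S and pre-60S cargoes over untagged cells. I'll also blot the Msn5 beads for an established Msn5 cargo. If that is missing too, a blank northern leaves the question open.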